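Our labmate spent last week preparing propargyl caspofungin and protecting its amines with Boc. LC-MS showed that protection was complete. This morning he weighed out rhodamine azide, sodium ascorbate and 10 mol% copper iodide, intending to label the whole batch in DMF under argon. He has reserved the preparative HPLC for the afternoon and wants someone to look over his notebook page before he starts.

The page needs a copper ligand. Complete protection does not guarantee any coupling, since the rest of caspofungin probably still binds copper, and here peptide outnumbers metal tenfold.

He should combine copper iodide with 2,2′-bipyridine before adding it, trying 0.2 equivalents of each alongside 0.4 of ascorbate. This advice rests on limited, mixed experience, so he should verify it on a small portion. Two hours in, he should look for the summed reactant mass by LC-MS, heating to 60°C if the reaction is sluggish. The preparative column can wait until product is confirmed.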